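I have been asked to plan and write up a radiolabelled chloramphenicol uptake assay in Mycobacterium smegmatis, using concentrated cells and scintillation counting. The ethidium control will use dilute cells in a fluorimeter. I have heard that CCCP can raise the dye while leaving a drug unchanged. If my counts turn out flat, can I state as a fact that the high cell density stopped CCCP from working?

No, I can offer that only as a possibility. CCCP might fail under my uptake conditions, or the two substrates might differ in sensitivity to the proton gradient. Either could explain even the known case, linezolid in M. abscessus, where depleting MAB_2303 raises the drug although CCCP does not detectably do so. For my species and readout, that case is a prompt to check.

I need one culture split four ways, for dye and drug with and without CCCP, all at the uptake assay's density, medium and duration. If the dye fails there, I'll try diluting the cells or titrating CCCP. That failure alone would not single out density.

To learn whether a transporter matters, I'll deplete candidates by CRISPR interference for 18–24 hours and compare counts, normalized to input and optical density, with uninduced and non-targeting controls. I'll count again after guide-resistant complementation, including a similarly expressed, predicted inactive version. Even clean rescue would not prove pumping.

For flat counts, my write-up will say "no detectable CCCP effect", leave the cause open and retain proton-driven candidates.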